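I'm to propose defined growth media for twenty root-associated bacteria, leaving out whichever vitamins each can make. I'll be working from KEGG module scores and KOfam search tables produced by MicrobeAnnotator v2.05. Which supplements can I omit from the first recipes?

An inflated score could make me omit something essential. This annotator counts very weak hits to profiles with no score threshold, so I'll identify those orthologs, exclude their calls and score the pathways again.

Gaps may also be near misses. Unannotated proteins get an ortholog when all hits reaching half an existing threshold, at e-values up to 1e-5, agree. That evidence is weaker, so omissions resting on it, or on short modules, need alignment, domain and neighborhood checks.

Pathways lowered by the exclusion remain unresolved, and those vitamins stay in.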